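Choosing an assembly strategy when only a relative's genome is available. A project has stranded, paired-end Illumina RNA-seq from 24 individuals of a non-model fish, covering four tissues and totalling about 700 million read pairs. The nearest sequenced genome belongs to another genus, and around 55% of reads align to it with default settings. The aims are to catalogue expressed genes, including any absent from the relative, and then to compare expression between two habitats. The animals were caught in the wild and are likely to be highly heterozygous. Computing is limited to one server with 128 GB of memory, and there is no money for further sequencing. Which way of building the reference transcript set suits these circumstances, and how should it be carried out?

Assemble de novo, because at 55% alignment the relative's genome would lose divergent and absent genes. Use it for annotation.

Trim with fastp and choose one or two fish per habitat, covering all four tissues, to limit allelic fragmentation. Run Trinity with the correct strand setting (usually RF), normalisation to 50-fold coverage and about 100 GB of memory. If memory runs out, assemble each tissue separately and merge.

Reduce redundancy with EvidentialGene, screen out parasite sequences and check BUSCO against Actinopterygii. To recover genes from the other fish, assemble their unmapped reads and add the new transcripts.

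Quantify every library with Salmon using unnormalised reads, group transcripts with Corset and compare habitats within each tissue in DESeq2. Check that mapping rates are similar between habitats, since reference bias can mimic differential expression.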